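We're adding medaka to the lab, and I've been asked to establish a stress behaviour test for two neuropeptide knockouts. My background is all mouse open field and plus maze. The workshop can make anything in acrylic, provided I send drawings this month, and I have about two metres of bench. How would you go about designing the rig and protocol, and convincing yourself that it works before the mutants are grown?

I'd build a novel tank test filmed from the side, plus a shallow open field filmed from above, and pilot both on wild types. Your mouse logic carries over, but medaka often freeze under stress and may not dive as zebrafish do, so establish the direction of each response yourself.

Order four tanks about 25 cm long, 10 cm wide and 20 cm tall, filled to 15 cm, with clear walls, removable opaque side panels and opal backs for backlighting. Add two matt white 30 cm square arenas for 5 cm of water, plus lids and removable black and white inserts for preference testing. This fits your bench. Use a removable curtain and dimmable lights, since surroundings set how threatening the test is, and film one prototype for reflections before the rest are cut.

Start with single adults in system water at housing temperature, around 26°C. Transfer by cup and record for ten minutes from release, changing water between fish. Test at fixed hours, clear of morning spawning, and balance the sexes. Extract immobility, distance, depth and wall distance in one-minute bins, checking some tracks by hand.

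To validate, use the knockouts' background strain, as medaka strains differ considerably. Compare about fifteen to twenty fish per group after gentle transfer, after a standard stressor such as two minutes of net chasing, and after that stressor plus an anxiolytic such as diazepam. Pilot the dose and watch for sedation. I'd be convinced by a stress effect that repeats in a second batch, ideally with raised cortisol. Drug reversal strengthens the case, though failure may just reflect dosing. If neither arena separates the groups, try recovery from an overhead looming stimulus.

Then fix one primary measure and use the pilot variance to size a blinded comparison with wild-type siblings. Keep both baseline and stressed conditions, because neuropeptide phenotypes may appear only after a challenge. In zebrafish, enclosing the tank can hide or reveal a mutant's depth phenotype without shifting wild types. Medaka may differ, but before calling a knockout normal, test it both fully screened and open to the room.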